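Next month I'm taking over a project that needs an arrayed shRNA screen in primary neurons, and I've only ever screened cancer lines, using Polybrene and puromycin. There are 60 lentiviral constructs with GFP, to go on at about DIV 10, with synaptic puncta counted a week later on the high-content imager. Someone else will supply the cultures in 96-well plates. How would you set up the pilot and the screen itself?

I'd drop both Polybrene and puromycin, and use the pilot to find conditions that transduce most neurons without them. Polybrene damages neurites, and selection thins the culture, which itself changes synapse numbers. Use concentrated virus resuspended in PBS or Neurobasal, titred and frozen in single-use aliquots.

For the pilot, run a non-targeting hairpin and a positive control, such as one against PSD-95, at MOIs of roughly 1, 3, 10 and 20 in triplicate, alongside untreated wells. Do it at DIV 10, because neurons often become harder to transduce with age. Their hyaluronan-rich matrix seems partly responsible, so also run the series with fresh bovine testicular hyaluronidase at 10 and 30 U/mL, added with the virus. Save half the conditioned medium, leave virus on for 48 hours (overnight will do if you skip the enzyme), then replace with the saved medium topped up with fresh, never letting wells dry. At DIV 17, choose the lowest dose giving about 80% GFP-positive neurons without loss of cells or dendrites. Hyaluronan influences synapses, so adopt the enzyme only if you need it and enzyme-only wells show normal puncta and dendrites, then use it in every well. If coverage stays low, transduce at DIV 5 to 7, provided earlier knockdown suits the biology, or score only GFP-positive dendrites for postsynaptic targets.

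Fix in 4% paraformaldehyde with 4% sucrose for 15 minutes and stain for MAP2, synapsin and PSD-95 or Homer1. GFP takes one channel, so MAP2 may need the blue one. Image about nine fields per well at 40x or 60x, and count colocalised puncta per dendrite length. Proceed once the controls separate reproducibly.

For the screen, use the inner 60 wells and fill the edges with PBS. Four plates, each with 15 constructs in randomised triplicate and 15 control wells, cover the library. Match doses by titre and repeat on three independent preparations, which are your true replicates. Normalise to each plate's non-targeting wells, and track neuron counts and dendrite length so that toxicity doesn't pass for synapse loss. Confirm hits with a second hairpin, measured knockdown and ideally rescue.

Book the cultures now, at around 10,000 to 15,000 cells per well in imaging plates. Also check the GFP promoter, since CMV can be weak in neurons and make good transduction look poor.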